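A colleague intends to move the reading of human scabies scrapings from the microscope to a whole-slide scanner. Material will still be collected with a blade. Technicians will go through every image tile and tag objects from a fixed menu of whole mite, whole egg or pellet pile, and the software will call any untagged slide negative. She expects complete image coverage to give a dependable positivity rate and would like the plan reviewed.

Add tags for mite fragments and eggshell fragments, and let either make a slide positive during a pilot. Around a third of human blade scrapings with scabies material can hold such pieces without a whole mite or egg, probably through cutting and hatching. Unless pellets are also present, her software will call those slides negative even when every tile has been inspected.

Define the tags beforehand. Mite fragments cover mouthparts, legs, body pieces, bristles and spines. Shell fragments cover joined or single halves, slivers and scraps. The last two resemble artefacts and need another opinion.

Whether the longer menu gains anything on her scanner is a question for the pilot. She should save consecutive scans until the original menu yields 30 to 50 positives, then have a second technician, blind to those calls, annotate all of them, including the negatives. If any negatives contain fragments that two readers accept, she should adopt the new tags and report both rates, with treated patients listed apart. Otherwise she can launch with the original menu.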